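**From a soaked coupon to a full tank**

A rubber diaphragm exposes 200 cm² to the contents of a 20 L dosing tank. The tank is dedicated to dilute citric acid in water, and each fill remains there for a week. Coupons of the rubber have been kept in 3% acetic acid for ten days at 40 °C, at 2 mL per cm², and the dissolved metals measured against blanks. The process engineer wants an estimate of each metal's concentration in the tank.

Suppose a surface releases a mass q of some metal per unit area during exposure. An area A in a volume V then produces the concentration C = qA/V. The coupon measurement therefore gives q = C(test) ÷ 0.5 cm²/mL.

Carrying q over to the tank assumes that the test liquid represents the real one. That assumption can fail when rubber meets dairy or alcoholic foods, since q for lead or nickel may be much larger in 50% ethanol. One would then measure q in both simulants and keep the greater value for each metal.

Here the diaphragm touches only citric acid in water. Acetic acid is the appropriate simulant for such acidic, aqueous contents, and the ten-day exposure covers the week of contact, so the existing q serves.

The tank's area-to-volume ratio is 200 ÷ 20,000 = 0.01 cm²/mL. Substituting gives:

C(tank) = C(test) × 0.01 ÷ 0.5 = C(test) ÷ 50.

Divide each blank-corrected result by 50 and compare the estimate with its limit, repeating any measurement that lands close.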